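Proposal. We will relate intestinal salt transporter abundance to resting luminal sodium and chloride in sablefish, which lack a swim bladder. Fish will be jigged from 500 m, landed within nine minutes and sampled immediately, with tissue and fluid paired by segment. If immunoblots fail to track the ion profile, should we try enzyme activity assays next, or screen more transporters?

Review. You are pairing something that changes slowly with something that could change during retrieval. Two such measurements can disagree simply because one reflects ordinary life and the other the last few minutes.

Protein abundance should largely survive the ascent, but the fluid may not. Reeling probably forces seawater into the intestine even in fish without swim bladders, raising anterior sodium, chloride and osmolality and diluting magnesium. If sablefish respond likewise, which needs checking, you would be hunting a transporter to explain a false absorption gradient.

Before adding assays, let most fish recover in aerated seawater at habitat temperature. Sample at intervals from about nine days until values are steady, after four days unfed and unhandled. Keep deck fish as a capture-affected comparison: salty anterior fluid that approaches plasma osmolality only after recovery would support intrusion. Then pair blots and ions within the recovered group.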